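A stained huntingtin clump with a bright rim and dark centre looks hollow. That reading is hasty, because a second antibody can label the same clump throughout. The first antibody's site is probably less accessible in the core.

Amyloid-beta fibrils grown with an amphipol polymer are also easy to miss. Their usual reporter dye hardly responds, possibly because the polymer blocks its grooves, although electron microscopy shows them in abundance.

In both, the material is present but gives little signal, perhaps because the probe finds little to bind.

**Worked case**

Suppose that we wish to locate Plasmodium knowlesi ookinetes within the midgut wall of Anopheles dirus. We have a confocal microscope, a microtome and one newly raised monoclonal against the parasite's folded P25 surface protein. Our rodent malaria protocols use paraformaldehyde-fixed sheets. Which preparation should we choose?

Detection would again hang on one site, and whatever distorts that site lowers the count. Fixative could hide the site here, as the polymer may do on fibrils, making an invaded wall appear untouched.

That is unproven for this antibody, but the P. falciparum anti-Pfs25 clone 32F71 apparently misses paraformaldehyde-fixed ookinetes altogether, while working on unfixed guts and acetone-fixed smears. Uninfected controls cannot detect such a failure.

Therefore split known positive bloodmeal ookinetes, and stain them unfixed and after the intended fixation. Pursue sheets only if staining survives. Otherwise, locate the parasites without antibody, in complete series of 2 µm Giemsa-stained sections.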